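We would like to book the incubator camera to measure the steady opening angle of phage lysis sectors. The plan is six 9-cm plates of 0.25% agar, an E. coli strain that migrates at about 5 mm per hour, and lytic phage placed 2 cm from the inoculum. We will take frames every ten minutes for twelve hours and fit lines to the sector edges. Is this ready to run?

The camera is available, but your endpoint is set by the size of the dish, while the quantity you want is supposed to hold indefinitely. When a moving boundary alters its own surroundings, it can look settled long before those alterations have had their effect.

Your bacteria follow a gradient that they make by consuming attractant. Wherever phage kills them, attractant remains, so the gradient bends and pulls both flanks into the gap. All six plates could give the same angle, and you would report sustained widening for a sector that later shuts.

Straight edges can be just a passing stage. At your migration speed, allow roughly 30 hours and 15 cm for the flanks to meet, after which a narrow infection can continue along with the front. Extending the run with a simple simulation is no substitute, because an exponential latent period or a combined nutrient and attractant also hides the closure.

Please book 48 hours and bring 24-cm plates. Inoculate near a corner, keep the phage 2 cm ahead, and cover the agar with mineral oil to limit evaporation. We will subtract consecutive frames to distinguish the advancing edge from lysis behind it. Report gap width against time, and reserve "steady" for a plateau during which infection and front move at the same speed.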